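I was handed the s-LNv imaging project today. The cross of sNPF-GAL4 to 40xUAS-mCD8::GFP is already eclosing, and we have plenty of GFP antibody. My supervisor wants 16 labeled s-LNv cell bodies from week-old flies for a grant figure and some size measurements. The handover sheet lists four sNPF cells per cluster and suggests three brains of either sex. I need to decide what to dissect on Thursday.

That four describes the peptide, and this driver rarely labels those cells detectably. I should expect about zero per hemisphere in females and under 0.5 in males, even after staining. Those figures are thinly supported, so I'll pilot each sex, find the cells with Timeless and PDF at ZT20, and then score GFP. I'll need 16/(2rf) brains, with r positives per hemisphere and f the countable fraction. Supposing r is 0.25 and f is 0.8, that means 40 brains. If r is near zero, I'll ask for another driver.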